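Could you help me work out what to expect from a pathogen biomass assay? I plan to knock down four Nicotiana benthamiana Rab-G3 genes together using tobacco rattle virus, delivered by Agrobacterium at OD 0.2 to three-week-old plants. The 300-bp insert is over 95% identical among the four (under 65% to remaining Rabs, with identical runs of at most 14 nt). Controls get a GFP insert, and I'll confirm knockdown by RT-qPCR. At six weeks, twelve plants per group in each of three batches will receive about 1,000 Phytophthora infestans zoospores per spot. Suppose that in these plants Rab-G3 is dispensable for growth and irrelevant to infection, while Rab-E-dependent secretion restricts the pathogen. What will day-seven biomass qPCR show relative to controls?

Let's first ask whether silencing could reach Rab-E, since that would raise biomass. We need near-perfect pairing over roughly 21 nucleotides. At over 95% identity, our four targets share many such windows, whereas the other Rabs offer at most 14 consecutive matches. Secondary small RNAs could extend beyond the insert, but that spread is usually weak on endogenous transcripts. Substantial Rab-E knockdown is therefore unlikely.

Next we compare the clocks. Silencing takes roughly two to three weeks, we inoculate at three, and it normally persists through the following week in upper leaves. Both groups carry the virus, so its effects on defence should largely cancel.

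Could infection saturate? About 1,000 zoospores is a solid but ordinary dose. At roughly a few millimetres of spread per day, lesions could fill a small disc by day seven, so we should harvest equal areas large enough to contain them. A ceiling could hide a difference, but our premises supply none to hide.

We should expect pathogen DNA, normalised to plant DNA, to be about the same as in GFP controls, a ratio near one, despite confirmed Rab-G3 knockdown. Rab-E secretion continues to restrict the pathogen equally in both groups.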